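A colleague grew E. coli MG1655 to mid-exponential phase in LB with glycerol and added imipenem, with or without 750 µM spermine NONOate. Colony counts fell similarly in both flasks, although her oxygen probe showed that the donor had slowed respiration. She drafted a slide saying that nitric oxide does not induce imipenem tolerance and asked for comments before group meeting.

Her conclusion holds only for that broth. Killing appears to require proton motive force, which richly fed cells may maintain even while consuming less oxygen. She should repeat the same dose with cells grown and treated in minimal salts plus 0.4% glucose, alongside LB. Both need a nonlethal uncoupler control, about 50 µM CCCP with and without imipenem. She should also measure membrane potential after 15 minutes of nitric oxide, using 1 µM DiSC3(5) against untreated and depolarized references. If glucose gives a larger fluorescence rise and better protection, the slide should report medium-dependent tolerance.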